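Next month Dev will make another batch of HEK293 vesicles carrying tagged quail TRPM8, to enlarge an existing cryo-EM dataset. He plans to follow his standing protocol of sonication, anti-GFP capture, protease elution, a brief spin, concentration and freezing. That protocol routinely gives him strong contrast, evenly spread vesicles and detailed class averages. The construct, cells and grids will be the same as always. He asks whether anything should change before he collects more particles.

Dev's plan can stand. The concern with this kind of sample is that avian TRPM8 vesicles purified only by affinity capture give poor signal-to-noise in the microscope. For someone starting out, the default is therefore to run the spun eluate over Superose 6 and freeze the reconcentrated void peak, which greatly improves contrast and distribution.

Dev, however, already gets what that step is meant to deliver. His eluate gives good contrast, good distribution and good class averages, and it does so from batch to batch. Whatever causes the poor images in other preparations, it is not troubling his, and he is changing nothing about the construct, cells or grids. A column would take time and consume vesicles without a problem to solve. Keeping the protocol fixed also keeps the new particles comparable with those he already has.

He should keep the sample cold, retain his brief spin and final concentration, and freeze promptly. He can then screen the grids as he normally does and go ahead with collection.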